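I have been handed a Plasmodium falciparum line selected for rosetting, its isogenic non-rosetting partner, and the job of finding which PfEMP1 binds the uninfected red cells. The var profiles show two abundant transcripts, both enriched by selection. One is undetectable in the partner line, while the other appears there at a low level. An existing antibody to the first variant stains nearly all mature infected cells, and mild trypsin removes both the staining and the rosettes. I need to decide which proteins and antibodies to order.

The first variant looks convincing, but only if I assume one PfEMP1 per cell. If these cells display two, selecting for the adhesin also enriches its passenger, which could be just as exclusive to this line and stain just as widely. A little transcript in the partner line does not disqualify the second variant. I need functional tests on both, in the same round.

1. I will keep both transcripts and annotate their head structures. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting, and DBLα2-CIDRα1.1 suggests EPCR binding. There are exceptions, so this only ranks them.

2. I will order both NTS-DBLα proteins, plus each adjacent CIDR as a comparator and second immunogen. Downstream domains can wait.

3. I will incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice, and read binding by flow cytometry beside known rosetting and non-rosetting NTS-DBLα controls.

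4. I will raise IgG against each and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, including IgG against an irrelevant variant.

5. I will stain both lines with every antibody. If two stain fractions p and q, at least p + q − 1 of cells react with both. CIDR antibodies, cross-adsorption and two-color staining should separate co-display from cross-reactivity.

I will name the adhesin when staining, binding and disruption agree. Antibodies to a real binding domain occasionally fail to block, so I need failure in both functional assays before calling anything a passenger. If nothing binds, I will check folding and try other domains. Had the rosettes survived trypsin at 5 µg/ml for five minutes, I would suspect another adhesin family.

Co-display rests on very few cultured lines and may reflect culture adaptation, so I should not presume it. Still, extra constructs cost far less than immunizing twice.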